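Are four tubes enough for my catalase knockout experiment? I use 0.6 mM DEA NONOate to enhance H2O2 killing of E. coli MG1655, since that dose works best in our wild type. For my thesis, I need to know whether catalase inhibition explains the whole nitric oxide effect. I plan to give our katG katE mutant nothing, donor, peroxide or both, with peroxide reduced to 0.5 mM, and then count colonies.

Lower the donor as well. If you can only run four tubes, use 0.06 mM donor with your 0.5 mM H2O2, because 0.6 mM will probably give a false negative.

About 0.03 mM donor already blocks respiration completely, which promotes iron reduction and Fenton damage. Catalase is only about half inhibited at 0.06 mM and needs around 0.6 mM for nearly full inhibition, which explains your wild-type optimum. However, NO also protects against peroxide. In your mutant, the extra NO has no catalase to inhibit, and its protection can cancel the respiratory effect.

Here is the full experiment.

1. Grow exponential cultures in LB buffered to pH 8 at 37 °C. Confirm that 0.5 mM H2O2 alone is roughly bacteriostatic.
2. Cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Plate after 45 minutes.
3. Because pH and gas loss alter NO exposure, find the lowest dose that stops oxygen consumption if you can, and cover up to fivefold higher.
4. Calculate I = log10[S(both) / (S(donor) × S(H2O2))], where S is the surviving fraction, and plot it against donor dose. Negative values mean sensitization, and positive values mean protection. At 0.5 mM H2O2, expect a dip at 0.06–0.15 mM donor and a return toward zero at 0.6 mM.
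5. Test the pathway in your catalase mutant. Deleting fre should nearly abolish low-dose sensitization. Deleting both ndh and nuo should make cells hypersensitive to peroxide alone, with low and high donor doses then protecting.

Conclude that no detectable target remains only if the whole grid lacks sensitization. These expectations rest on one strain background and medium, with peroxide well above physiological levels. Iron binding may explain the protection, but that is unproven.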